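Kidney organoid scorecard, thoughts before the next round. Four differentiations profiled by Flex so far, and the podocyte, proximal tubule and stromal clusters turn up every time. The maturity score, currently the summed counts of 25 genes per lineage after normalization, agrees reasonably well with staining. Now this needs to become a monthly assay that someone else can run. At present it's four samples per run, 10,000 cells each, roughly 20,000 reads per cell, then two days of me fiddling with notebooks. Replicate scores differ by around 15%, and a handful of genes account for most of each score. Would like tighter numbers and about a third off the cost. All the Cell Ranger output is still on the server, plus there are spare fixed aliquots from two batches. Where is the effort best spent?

Your effort is best spent on the existing data, starting with the score. Summing lets abundant genes and efficient probes dominate, so pseudobulk each lineage, log normalize, scale each gene against a frozen reference and average, dropping barely detected genes. It must still match staining. One or two probes often carry a Flex gene, but scaling largely cancels that, so keep the default gene counts and fix the probe set version.

Next, downsample to 5,000 cells and 10,000 reads per cell, checking that scores hold and the rarest lineage keeps about 200 cells. If kits dominate cost, banking fixed samples for fuller runs will save more.

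Split spare aliquots can then test the cheaper design and show how much of the 15% is technical. If little is, pool more organoids per sample.

For handover, replace the notebooks with one script, fixed labels and pass criteria, and bank a reference batch for every run.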